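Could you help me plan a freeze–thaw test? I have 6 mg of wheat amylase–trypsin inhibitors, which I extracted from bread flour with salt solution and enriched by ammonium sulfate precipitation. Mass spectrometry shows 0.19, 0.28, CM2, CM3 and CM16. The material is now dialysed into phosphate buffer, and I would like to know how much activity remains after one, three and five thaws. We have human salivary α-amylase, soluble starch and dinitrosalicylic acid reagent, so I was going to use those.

Your amylase assay suits this material. The choice of enzyme becomes a problem with single recombinant subunits, such as CM3 from human cells or Pichia, which can inhibit neither amylase nor trypsin even when fresh. You extracted a native mixture from flour, so go ahead as planned.

1. Choose an amylase concentration and reaction time that give linear product formation at 37 °C in chloride-containing buffer near pH 6.9.
2. Preincubate the enzyme with a dilution series of unfrozen extract for about 30 minutes, keeping that time constant throughout.
3. Add starch, run the reaction, stop it with dinitrosalicylic acid reagent, heat to develop the colour, and read at 540 nm.
4. Subtract a no-enzyme blank for each dilution, since flour extracts can carry sugars and their own amylases. Calculate inhibition as 1 − (signal with extract / signal with buffer), and fit the IC50.
5. Repeat with replicate aliquots after each number of thaws.

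Report percent activity remaining as 100 × IC50(unfrozen) / IC50(thawed), using the same enzyme lot and amount for every curve.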